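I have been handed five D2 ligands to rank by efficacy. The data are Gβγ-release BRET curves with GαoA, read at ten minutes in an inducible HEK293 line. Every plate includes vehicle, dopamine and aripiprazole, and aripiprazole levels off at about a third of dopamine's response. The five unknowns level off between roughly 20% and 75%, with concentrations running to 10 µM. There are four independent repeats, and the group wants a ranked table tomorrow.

My first question is whether height can distinguish these ligands. When D2 receptors are plentiful, coupling to GαoA can be so efficient that very weak agonists saturate the sensor and reach 95-100% of dopamine. I would then need a less amplified readout to rank them.

Here, however, aripiprazole reaches only about a third of dopamine's response on the same plates. In a saturated system I would expect it near the top. The unknowns also sit well below the ceiling, so I can rank them by their maxima in the ordinary way.

1. I will subtract the vehicle signal on each plate and express responses as a percentage of that plate's fitted dopamine maximum.

2. I will fit each independent repeat to Y = Emax × A^h / (EC50^h + A^h), where A is concentration and h is the Hill slope. Emax will stay free.

3. I will inspect the residuals and confirm that the highest concentrations define each plateau, since an extrapolated maximum would make a poor basis for ranking.

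4. I will check the aripiprazole control in each repeat as routine quality control. Labs get mixed results with this assay, so anyone reusing my analysis should look at that control in their own cells.

5. I will average Emax and pEC50 across the four repeats and give confidence intervals. Potency gets its own column, because the most potent ligand need not be the most efficacious.

6. I will order the ligands by Emax, compare them with a correction for multiple comparisons, and mark any pairs that the data cannot separate.

The table will state the induction conditions and the ten-minute read, since the percentages belong to this system. I need no additional assay to deliver it tomorrow.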